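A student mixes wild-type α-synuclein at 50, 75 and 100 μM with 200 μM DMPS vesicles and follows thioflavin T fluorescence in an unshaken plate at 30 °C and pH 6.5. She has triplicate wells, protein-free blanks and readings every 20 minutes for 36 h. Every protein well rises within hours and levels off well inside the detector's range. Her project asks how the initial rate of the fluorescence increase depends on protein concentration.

**1. What would a hasty calculation get wrong?**

Dividing the last reading by 36 h would average the growth phase together with the plateau. That would underestimate the initial rate and largely reflect plateau height. She needs the slope of the early, approximately straight part of each rise, which her frequent readings already capture.

**2. When does this assay need weeks of recording, and does that apply here?**

Long records are needed when the aim is to compare what variants eventually do. On DMPS, G51D and E46K can sit at baseline or on temporary plateaus for 200–300 h, then become 50 or more times brighter than wild type. Such a comparison calls for at least 400 h, room to continue to 600 h, generous detector headroom and structural measurements along the way.

Her question concerns the initial rate of wild type, and every well has already passed through that phase. Nothing that happens at 300 h can alter a slope recorded on the first day. The 36 h run is sufficient, and she can analyze it as usual.

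**3. How should she obtain and report the result?**

She should first subtract the mean blank at each time and plot every well separately. Next, she should choose the early linear region by the same rule for all wells, excluding any temperature settling at the start and the bend toward the plateau.

Within that region, she fits F(t) = a + vt, where v is the rate in fluorescence units per hour. If the residuals curve systematically, the window needs narrowing. She then calculates the mean and standard deviation of the three slopes at each concentration and plots them against concentration, having checked that all were read at the same gain. Her report should give the fitting windows and identify the triplicates as technical replicates.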